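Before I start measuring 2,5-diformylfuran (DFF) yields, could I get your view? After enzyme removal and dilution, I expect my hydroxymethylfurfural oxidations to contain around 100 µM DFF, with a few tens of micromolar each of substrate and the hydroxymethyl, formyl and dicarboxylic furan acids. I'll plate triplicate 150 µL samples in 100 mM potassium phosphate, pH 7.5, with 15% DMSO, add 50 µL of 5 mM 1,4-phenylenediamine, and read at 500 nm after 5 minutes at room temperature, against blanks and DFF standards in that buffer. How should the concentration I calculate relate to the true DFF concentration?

With standards in the same buffer and read at the same time, the calculated concentration ought to match the true one. DFF has two aldehydes on one furan ring, so condensation with 1,4-phenylenediamine can build extended, conjugated imines that absorb in the visible. To upset that, the other furans would have to make comparable colour at 500 nm or divert enough reagent to suppress the DFF reaction.

The dicarboxylic and hydroxymethyl acids have no aldehyde. At pH 7.5 they are carboxylates, which won't form amides under these conditions, and tens of micromolar won't shift 100 mM phosphate. The formyl acid and residual hydroxymethylfurfural can form imines, but each has only one aldehyde, so their less conjugated products should absorb mainly at shorter wavelengths and add little at 500 nm.

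Could they mask the signal instead? Each well contains 1.25 mM diamine against 75 µM DFF and roughly 50 µM of those monoaldehydes combined. Even if they reacted completely, they would take only about 4% of the diamine, and simple imine formation in water is usually far from complete. DFF will therefore meet essentially the same excess of free reagent in samples and standards. Your blanks cover the diamine's own slow colouring in air.

The straightforward reading holds: you should calculate close to the true DFF concentration, around 100 µM, and multiplying by your dilution factor gives the concentration in the original reaction.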